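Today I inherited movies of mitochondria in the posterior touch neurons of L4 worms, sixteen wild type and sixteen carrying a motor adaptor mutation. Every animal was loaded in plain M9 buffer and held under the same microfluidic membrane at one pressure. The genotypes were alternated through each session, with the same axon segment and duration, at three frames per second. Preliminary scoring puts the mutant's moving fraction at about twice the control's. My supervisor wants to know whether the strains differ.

A twofold gap makes me check how the worms were kept still. Levamisole at 3 mM can produce about that increase in these cells, along with slower anterograde movement, so it matters when one group was drugged and the other was not. Here they were all in plain M9 under the same membrane and pressure. There was no paralytic to cause the gap, and I have no reason to add a drug calibration. The ordinary genotype comparison is right.

I will score blind, counting a mitochondrion as mobile if it covers at least 0.6 μm over five frames, with my usual checks on jitter and the visibility of faint particles. Each worm contributes one fraction, its mobile count divided by its total. I will compare the two sets of sixteen with Welch's t-test and give the difference with a confidence interval. Speed and flux will have their own panels, by direction. If the gap survives final scoring, I will report it as a difference between the strains under mechanical restraint.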